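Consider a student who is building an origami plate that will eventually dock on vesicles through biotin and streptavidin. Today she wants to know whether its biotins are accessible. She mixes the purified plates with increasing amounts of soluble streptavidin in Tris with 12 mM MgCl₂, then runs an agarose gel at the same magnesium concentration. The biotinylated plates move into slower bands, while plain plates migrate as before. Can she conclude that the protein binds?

Recall when magnesium misleads us. It can attach DNA to zwitterionic membranes and mimic anchoring, which is why vesicle assays call for concentrated NaCl and magnesium-free buffers throughout. But look at her tubes. They hold DNA and protein, with no lipid to bridge to. She should keep her usual buffer and read the slower bands as binding, just as her plain plates support. When she adds vesicles later, she should check for adsorption with anchor-free plates, since findings on that effect differ between laboratories.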